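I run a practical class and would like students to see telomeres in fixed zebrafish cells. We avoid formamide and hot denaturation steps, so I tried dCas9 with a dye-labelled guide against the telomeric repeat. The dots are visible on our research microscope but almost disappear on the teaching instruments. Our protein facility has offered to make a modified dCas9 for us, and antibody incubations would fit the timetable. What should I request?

Antibody signal from an ALFA array on dCas9 is nearly proportional to its size between three and twelve tags. Request six copies at both ends, plus a final histidine tag. Settling for three at both ends halves the brightness, roughly, whereas twelve at both ends reduces labelling and adds background. Five-residue glycine-serine linkers between copies are fine, but offer no detectable boost.

Have students bind the complex, wash, post-fix and block. They should then incubate with minibody, a rabbit Fc fusion of the anti-ALFA nanobody, diluted 1:500 in 1% BSA/PBS for an hour at 37°C in a humid box. After three PBS washes of five minutes, they add Alexa 488 anti-rabbit at 1:100 for the same time and temperature. They then wash, dehydrate, air-dry and mount in DAPI.

Rehearse this yourself, because the design is supported only by an abundant plant repeat and telomeres may be harder. Use Atto550 tracrRNA to verify the green dots on your research microscope, and set antibody dilutions using a no-guide sample.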